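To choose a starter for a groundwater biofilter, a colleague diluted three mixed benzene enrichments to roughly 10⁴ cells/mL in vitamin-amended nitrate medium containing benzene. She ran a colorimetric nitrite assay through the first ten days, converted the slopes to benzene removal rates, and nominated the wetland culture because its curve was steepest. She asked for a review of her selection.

Rank the starters by benzene loss measured with gas chromatography, using replicates and uninoculated, benzene-free and vitamin-free controls. All three may have consumed almost no benzene so far. After heavy dilution, nondegraders can produce several tenths of a millimolar nitrite, apparently from additives such as vitamins, so the steepest curve may merely identify the fastest scavengers. Benzene use tends to start later, when nitrite accumulation slows. This sequence is not established for every community, so check it in each, and meanwhile report the slopes only as nitrate-reducing activity.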